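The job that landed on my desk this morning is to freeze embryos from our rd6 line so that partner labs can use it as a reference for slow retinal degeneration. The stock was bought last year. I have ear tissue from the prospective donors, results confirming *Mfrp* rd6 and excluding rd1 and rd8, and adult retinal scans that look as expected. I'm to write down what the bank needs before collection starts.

Signing off on these records could label the embryos as pure rd6 while preserving a much faster disease for every recipient. Commercially obtained rd6 mice can carry *Pde6b* rd10. My rd1 results cover exon 7, and this allele is in exon 13, so I have never actually looked.

Do the adult scans reassure me? They argue against homozygous donors, since those would have lost the outer nuclear layer by six weeks. But carriers don't show detachment, and a partner who paired two would get roughly a quarter severely affected pups.

The essential work is therefore on the ear tissue. For each male and female, I'll amplify exon 13 by itself and Sanger sequence c.1678C>T (p.R560C). Reading the coding strand, I'll score pure C as wild-type, superimposed C and T as carrier, and pure T as homozygous.

A donor qualifies only if it is homozygous for rd6 and wild-type for rd1, rd8 and rd10. If I can't replace a carrier, I'll mate it to a noncarrier rd6 homozygote and expect about half the pups to qualify. Donor DNA goes into the archive, and any newly imported animal gets all four tests.

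That still covers only mutations I can name. I'll have trial litters imaged by optical coherence tomography at four and six weeks, looking for a subset with detached or very thin retinas. Recipients should keep looking too, because carriers may not meet for generations.

Should unexplained outliers appear, I'll request about 30-fold whole genomes from affected and unaffected relatives, since picking a gene by phenotype could mislead me. Given an affected-by-unaffected cross with mixed pups, I'll filter for homozygous versus heterozygous (recessive) and heterozygous versus wild-type (dominant), affected listed first. Coding variants get priority, followed by confirmation in further animals.

I shouldn't imply that the vendor's stock is generally contaminated. The evidence is one colony, with the point of entry unknown. My certificate will state only what I tested.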